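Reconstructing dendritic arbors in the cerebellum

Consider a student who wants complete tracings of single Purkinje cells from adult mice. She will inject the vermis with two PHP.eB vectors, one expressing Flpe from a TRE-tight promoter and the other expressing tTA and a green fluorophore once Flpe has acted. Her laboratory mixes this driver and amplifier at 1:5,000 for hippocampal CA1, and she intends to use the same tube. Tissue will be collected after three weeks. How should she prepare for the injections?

Raise the driver, making about 1:30 the first try. Purkinje cells at that ratio are roughly as sparse as CA1 cells given 30–300 times less driver, so the suspicion is that her hippocampal tube would leave too little to trace. The ratio assumes stocks of 1.85 × 10^13 vg/ml for driver and 1.33 × 10^13 vg/ml for amplifier. She should compare it with 1:300 and 1:3,000, holding the amplifier and a constitutive red marker fixed, and count green cells among infected Purkinje cells at three weeks. She should then adopt the ratio that gives separable arbors.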